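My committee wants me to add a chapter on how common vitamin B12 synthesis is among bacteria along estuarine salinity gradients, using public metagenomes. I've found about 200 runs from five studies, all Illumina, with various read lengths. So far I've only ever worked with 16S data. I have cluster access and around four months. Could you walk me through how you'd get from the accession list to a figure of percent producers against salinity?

I'd profile reads directly and normalise B12 genes to single-copy markers, which avoids assembly and fits four months.

Start with metadata. Keep samples with measured salinity, merge runs from the same sample, and record filter sizes. Download with fasterq-dump, clean with fastp, and crop to a common length, such as 100 bases, because length affects detection. Use R1 only, aiming for at least five million reads.

Choose 8 to 12 corrin ring synthesis genes covering the aerobic and anaerobic routes, including shared pairs such as cobI/cbiL, cobM/cbiF and cobH/cbiC. Skip late assembly genes, which salvagers also carry. Search with DIAMOND blastx, starting at an e-value of 1e-5, 50% identity and 80% read coverage. Include single-copy ribosomal proteins and related non-B12 proteins as decoys, and keep each read's best hit if bacterial.

Divide counts by protein length and sum equivalent genes across routes. Check that the shared genes agree in abundance, taxonomy and salinity trend, since short reads from other proteins may inflate a gene even with good references. If one runs high, search its reads against a general protein database and drop false matches. Report each gene separately if they still disagree. Otherwise, percent producers is 100 times the median shared gene value over the median marker value. Test this on simulated reads from known producers and nonproducers, then pilot ten samples.

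Plot percent potential producers against salinity, coloured by study, and check trends within studies, since methods can mimic salinity effects. Allow a month each for metadata, validation, analysis and writing. If your committee also wants producer identities, annotate published genomes from these estuaries.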